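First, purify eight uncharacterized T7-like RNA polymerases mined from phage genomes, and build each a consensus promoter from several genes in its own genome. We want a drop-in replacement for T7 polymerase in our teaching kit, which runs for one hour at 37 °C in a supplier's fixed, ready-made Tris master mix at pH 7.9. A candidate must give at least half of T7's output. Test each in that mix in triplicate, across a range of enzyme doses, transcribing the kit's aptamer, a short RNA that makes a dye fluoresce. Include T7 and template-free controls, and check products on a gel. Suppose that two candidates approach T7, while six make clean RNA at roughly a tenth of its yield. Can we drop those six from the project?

A tenth of T7's yield is fivefold below the requirement, so the question is whether the test could understate a usable enzyme by that much. Triplicate transcription reactions normally scatter by tens of percent, which cannot close the gap. Partly inactive preparations could lower output, since total protein overstates working enzyme. However, a preparation that is half active needs only twice the dose, and the dose range would expose that. Clean products also argue against serious nuclease contamination.

The mix may well be unfavourable. Polymerases from other phages can prefer different salt, magnesium, pH or temperature, and some of the six might perform much better elsewhere. That would undermine a claim that they are poor enzymes in general. Here, though, the supplier's mix and the hour at 37 °C are the conditions of use, so an enzyme that needs anything else is not a drop-in replacement.

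The promoters are inferred and may be imperfect. A short aptamer magnifies any weakness in initiation, because the enzyme must restart for every few dozen nucleotides made. Yet a consensus of several promoters from the same genome tends to remove individual departures from the preferred sequence, and clean RNA shows that each is recognized. A better promoter might rescue an occasional candidate, but finding it would be a separate optimization effort with little value when two pairs already work. The burden of frequent restarting also belongs to the kit's real task.

Fluorescence could misreport RNA quantity if altered ends disturbed aptamer folding. The gel provides an independent view of the products, the template-free controls account for background, and fluorescence is in any case the output that students will see.

Yes, the six can be dropped from this project with good confidence. They fall well short under the conditions that define success, and the two candidates approaching T7 are the ones to carry forward.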